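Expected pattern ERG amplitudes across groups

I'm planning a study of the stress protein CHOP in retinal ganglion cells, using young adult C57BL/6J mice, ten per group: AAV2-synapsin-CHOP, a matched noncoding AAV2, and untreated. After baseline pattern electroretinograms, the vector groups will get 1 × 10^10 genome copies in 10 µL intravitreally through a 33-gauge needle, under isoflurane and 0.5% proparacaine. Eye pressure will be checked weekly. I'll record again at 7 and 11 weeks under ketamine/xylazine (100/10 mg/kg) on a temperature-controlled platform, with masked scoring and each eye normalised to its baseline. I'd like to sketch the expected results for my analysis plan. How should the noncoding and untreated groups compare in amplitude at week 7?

The noncoding group will match untreated mice only if the injection and vector leave ganglion cells unharmed. A dose of 1 × 10^10 genome copies of AAV2 is within the commonly used range, and after a clean injection of about 1 µL, any mild inflammation should largely have settled by week 7.

Your volume, however, is 10 µL. The entire mouse vitreous holds roughly 5 µL, so you would be adding about twice its volume. Whatever enters will drive pressure high enough to threaten retinal perfusion, and may detach the retina or damage the lens. Much of the rest will reflux, leaving an unknown dose in each eye.

The pattern ERG depends on healthy ganglion cells and clear optics, so it is particularly sensitive to these injuries, and lost ganglion cells will not be replaced. Weekly pressure checks would miss a spike lasting minutes to hours. Normalising to baseline won't help either, because the damage comes afterwards and the untreated mice don't share it. The CHOP group does share it, but variable injury and delivery could easily obscure the effect you want to measure.

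If 10 µL is a typo, correct it before the protocol is used. Otherwise, deliver the same dose in 1 µL of a 1 × 10^13 genome copies/mL stock, or at most about 2 µL of a stock half as concentrated. With that change, you can reasonably sketch both control groups near 100% of baseline.

As written, expect the noncoding group to have lower and more variable amplitudes than the untreated group at week 7, possibly with some unrecordable eyes, while untreated mice stay near baseline.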